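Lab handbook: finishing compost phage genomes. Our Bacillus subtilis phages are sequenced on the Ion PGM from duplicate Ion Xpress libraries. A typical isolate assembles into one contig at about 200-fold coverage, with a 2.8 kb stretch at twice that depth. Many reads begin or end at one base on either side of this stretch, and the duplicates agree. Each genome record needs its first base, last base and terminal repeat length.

1. Check that reads bridge the contig ends, because collapsed repeats produce an arbitrarily cut circle.
2. At each base, divide mean depth over the next 100 bp by that over the previous 100 bp. A maximum above 1.8 followed by a minimum below 1/1.8 brackets the repeat. Each needs one window above 1.8 times the genome mean.
3. Record the strongest nearby read-edge peaks as **candidates only**. Missing terminal DNA shifts peaks and coverage steps together, even in duplicates. One end can be exact while the other falls about 75 bp short.
4. Sanger-sequence virion DNA with outward-facing primers inside the repeat, 150–250 bp from each candidate. This bypasses the library. Read well beyond both predictions.
5. Find the extra, untemplated A where the signal roughly halves, because one repeat copy ends there. The preceding base is the terminus. Recalculate the length.

Until then, enter "ends approximate, either may lie roughly 75 bp further out; repeat length a likely minimum." That figure rests on little evidence, so never use it as a limit or correction.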